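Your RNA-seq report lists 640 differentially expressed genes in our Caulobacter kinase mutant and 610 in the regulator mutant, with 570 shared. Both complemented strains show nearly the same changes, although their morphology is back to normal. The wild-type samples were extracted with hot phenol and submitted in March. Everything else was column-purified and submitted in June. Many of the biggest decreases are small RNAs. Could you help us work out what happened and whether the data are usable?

Most of the shared changes are probably technical, and our report should have flagged this. The wild type differs from every other sample in extraction method and date. Standard columns lose small RNAs that hot phenol retains, and the rescued strains showing the same changes points the same way. Batch correction cannot separate these effects from genotype, but the June data should be usable.

- We would first compare each mutant with its complemented strain, excluding March. Genes changing in both comparisons are your best candidates, although complementation can alter expression levels.
- Confirm five to ten by RT-qPCR against identically extracted wild type.
- For publication, grow and extract all five strains together in triplicate, using hot phenol if small RNAs matter. Resequencing only the wild type would create another batch.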